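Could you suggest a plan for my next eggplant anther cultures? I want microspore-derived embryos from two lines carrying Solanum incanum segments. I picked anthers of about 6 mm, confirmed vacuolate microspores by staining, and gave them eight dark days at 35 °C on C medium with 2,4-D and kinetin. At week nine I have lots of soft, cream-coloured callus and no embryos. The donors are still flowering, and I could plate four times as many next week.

Change the induction medium before increasing the numbers. Your staging is sound, but some genotypes make only callus on C medium however many anthers you plate. Prepare 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, without auxin. For each line, put three replicates of 15 anthers on this and on C, keeping your heat treatment. Score embryos and callus separately from the first week. Direct embryos may develop within a month. This recipe has been tried on little material, so scale up only once your lines respond.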